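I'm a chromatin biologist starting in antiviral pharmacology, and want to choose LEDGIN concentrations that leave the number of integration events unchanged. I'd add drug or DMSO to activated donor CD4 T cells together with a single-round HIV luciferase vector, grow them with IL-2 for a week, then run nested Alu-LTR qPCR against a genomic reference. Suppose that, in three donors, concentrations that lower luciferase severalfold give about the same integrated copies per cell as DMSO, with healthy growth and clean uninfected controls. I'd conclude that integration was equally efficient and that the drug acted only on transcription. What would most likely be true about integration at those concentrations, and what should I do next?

LEDGINs can redirect integration toward less active chromatin, so lower expression per provirus is plausible. But they also inhibit integration itself, over overlapping concentrations, so a severalfold luciferase drop with no loss of events would surprise me. I'd ask how the PCR could come out level anyway.

Unintegrated DNA can leak into a nested assay, and uninfected controls wouldn't reveal that, although a week of proliferation should dilute it considerably. Retargeting could change the distance to the nearest Alu, but moving away from gene-rich, Alu-rich regions should lower detection in treated cells. That would exaggerate inhibition, so it doesn't explain equality. Effects on virion maturation don't apply when drug is added only to targets of a single-round vector.

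The week itself worries me more. You want the number of integrations that occurred, but you measure those remaining after several rounds of division. Activated T cells strongly expressing an HIV vector can die or divide more slowly, particularly if it retains Vpr or other viral genes. The DMSO culture could therefore start with more proviruses and lose them faster, while the treated culture starts with fewer, quieter ones and keeps them. Copies per cell would converge. Overall growth could look healthy because uninfected cells dominate, and all three donors would share the bias. A minimal vector expressing only luciferase would make this less of a concern.

I think it more likely than not that integration was reduced at those concentrations, with selective loss hiding the difference, and I wouldn't conclude that the drug acted only on transcription. Repeat the titration with Alu-LTR measurements at about 48 hours as well as day seven. Include a fully inhibitory raltegravir arm, since unintegrated DNA will matter more at the early harvest. Choose concentrations that match DMSO early, after accounting for that background, and be prepared for that window to be narrow or absent.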